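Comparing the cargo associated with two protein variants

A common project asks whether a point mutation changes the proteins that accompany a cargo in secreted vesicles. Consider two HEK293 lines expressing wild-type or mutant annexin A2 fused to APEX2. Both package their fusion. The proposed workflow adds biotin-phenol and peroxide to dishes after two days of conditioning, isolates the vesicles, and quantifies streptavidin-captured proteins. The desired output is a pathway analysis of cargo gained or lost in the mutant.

The vesicles in this workflow are still dilute in culture medium when the peroxide arrives. Under those conditions they may acquire no detectable biotin, however strongly the cells react. The pathway analysis would then compare two sets of background proteins.

Each variant's vesicles should therefore be pelleted first and labelled apart from the cells. Untreated medium is cleared for 10 minutes at 300 × g and 20 minutes at 2,000 × g, concentrated approximately tenfold by ultrafiltration, and precipitated with polymer. The intact pellet, left undisturbed, receives 500 µM biotin-phenol for 30 minutes and a one-minute pulse of 1 mM H2O2. It is quenched and washed with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, then dissolved in RIPA containing the same additives.

Because this approach has not been widely validated, each variant must show a streptavidin smear above its own no-peroxide control. Only proteins enriched over pulldowns from unlabelled pellets should enter the pathway analysis. Differences between variants then suggest altered co-packaging, without establishing altered binding.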